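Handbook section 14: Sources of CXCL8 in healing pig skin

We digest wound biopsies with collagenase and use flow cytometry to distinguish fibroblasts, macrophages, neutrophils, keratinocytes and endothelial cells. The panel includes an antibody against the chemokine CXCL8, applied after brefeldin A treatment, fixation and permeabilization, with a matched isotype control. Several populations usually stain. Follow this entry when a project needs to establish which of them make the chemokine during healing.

1. **Split every digest so that one aliquot is stained for CXCL8 while its cells are intact.** Plan for this before collecting tissue. A permeabilized stain detects both internal chemokine and chemokine held outside on receptors or heparan sulfate, so cells that collect CXCL8 can resemble cells that make it. The isotype cannot expose this, because both signals are specific.

2. Before dividing the cells, keep brefeldin A present through digestion and incubation, for about four hours altogether. It traps new protein, although it leaves previously bound protein in place.

3. Stain the intact aliquot cold, wash, then fix and permeabilize it to measure surface signal. Stain its partner after permeabilization to measure total signal. Match the antibody, concentration and cytometer settings so that the readings are comparable.

4. Give each aliquot its own background control, since permeabilization changes background. Subtract that value from each population's median intensity.

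5. Within each biopsy, calculate internal signal = total − surface, and surface fraction = surface ÷ total. Rank populations on internal signal, because unequal capture can reorder the totals.

6. In spare intact cells, block surface epitopes with unlabeled antibody of the same clone, then stain internally. Fixation alters staining, so the subtraction is approximate and needs this check.

7. Sort each population for CXCL8 qPCR, because internal protein may have been endocytosed. Record a producer when internal protein and transcript agree. Mostly surface signal with little transcript suggests capture, without excluding some synthesis or identifying the supplier.

8. Examine every compartment before naming a main source, since it may lie outside your population of interest.

Evidence for subset-specific capture is limited to CXCL12 in mouse melanoma, and these calculations are not a validated correction. Let your own surface fractions decide how much it matters in pig skin. If they are negligible, the ordinary stain will serve.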